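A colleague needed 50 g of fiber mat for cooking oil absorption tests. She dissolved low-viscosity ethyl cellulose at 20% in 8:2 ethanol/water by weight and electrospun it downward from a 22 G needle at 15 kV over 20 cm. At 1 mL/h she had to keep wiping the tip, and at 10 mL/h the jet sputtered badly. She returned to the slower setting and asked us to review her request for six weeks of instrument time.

Try 100–150 mL/h before booking those weeks. This solution can spin worse and then recover as feed rises, probably because fast flow outruns tip drying, so stopping at 10 mL/h may cost a hundredfold in output. In a fume hood with a grounded collector, run 30, 60, 100, and 150 mL/h, continuing through intermittent jetting. Expect the cone to retreat into the needle and the fibers to be porous and more uniform. The window is known from one setup, so check by electron microscopy and keep the fastest rate that repeatedly gives steady jetting and separate, bead-free fibers.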